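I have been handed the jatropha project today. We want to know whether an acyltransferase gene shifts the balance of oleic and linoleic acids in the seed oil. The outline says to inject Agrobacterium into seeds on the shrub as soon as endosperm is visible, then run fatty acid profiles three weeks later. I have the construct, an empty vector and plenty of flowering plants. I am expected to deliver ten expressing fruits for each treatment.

My first concern is whether seeds that young will last three weeks after injection. In castor, injection at 20–30 days after pollination makes almost all of them abort. The workable age there is around 40 days, when oil is being made fastest, and a good half are lost even with dilute bacteria and a vent hole. That guidance rests on thin evidence, and I cannot assume jatropha follows the same calendar.

I will tag flowers and dissect spare fruits to find when the endosperm is well formed and gaining oil rapidly but not yet drying. Then I will pilot that age and five days either side, starting at optical density 0.2, with a second hole for pressure and a volume suited to the seed. I must follow them for the whole three weeks, since an early count would flatter the youngest group.

I will take the earliest age that gives enough expressing survivors and inject 10 ÷ (fraction surviving × fraction of survivors expressing) fruits per treatment. Controls will be matched for age, and I will compare their losses too. Oil laid down beforehand will dilute any effect.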